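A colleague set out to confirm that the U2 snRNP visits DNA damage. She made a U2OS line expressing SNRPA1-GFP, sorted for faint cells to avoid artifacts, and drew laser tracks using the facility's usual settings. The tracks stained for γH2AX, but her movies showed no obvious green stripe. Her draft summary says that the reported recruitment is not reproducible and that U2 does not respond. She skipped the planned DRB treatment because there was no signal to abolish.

The skipped treatment is among the most informative she could run. Until sites saturate, enrichment goes roughly as site abundance × affinity × free fraction. In faint cells, most SNRPA1 may be working in spliceosomes, leaving little to relocate. She should expect an almost flat baseline, with a stripe emerging after inhibition or at higher expression.

1. She should check the expression level behind the original report, then compare her line with transient transfectants about two to four times brighter, logging each nucleus's intensity beforehand.

2. She should pretreat the faint line for about an hour with vehicle, 50 μM DRB to inhibit transcription, or 100 nM spliceostatin A to inhibit splicing. A full day of treatment risks depleting repair proteins such as RAD51.

3. Imaging must begin immediately, because recruitment is rapid and short-lived. From background-subtracted intensities, she should obtain R(t) = [track(t)/track(before)] / [nucleus(t)/nucleus(before)]. Values above one mean recruitment and values below one mean exclusion, provided they clear the noise in undamaged regions. GFP alone must show no recruitment.

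4. She should read the conditions as a set. Stripes with extra protein and with both drugs would make limited availability plausible. Photobleaching undamaged nuclei tests this, as released protein should recover sooner. If mobility increases while recruitment declines at comparable damage, transcription-dependent binding sites become the better candidate.

5. Any claim about U2 requires testing its subunits individually. SF3A3 moves out of tracks, and these inhibitors deepen its exclusion, so SNRPA1 cannot stand for the whole particle.

Her revised summary should stay cautious. The free-pool account rests on one recruited protein in one cell type. A stripe produced by drugs or overexpression does not show that native SNRPA1 ordinarily accumulates, and timing that resembles an R-loop sensor's would not prove R-loop binding. For now, she can report only that she saw no recruitment in untreated, low-expressing cells.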